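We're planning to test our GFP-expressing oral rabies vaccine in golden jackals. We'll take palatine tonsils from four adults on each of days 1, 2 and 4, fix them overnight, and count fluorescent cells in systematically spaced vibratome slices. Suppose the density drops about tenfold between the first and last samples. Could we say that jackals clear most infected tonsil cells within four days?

You would be inferring that cells have gone from the absence of one protein they made. Proteins in the same cell can have very different lifetimes, so a short-lived one may vanish while the cell and its other contents remain. A time course then partly measures the lifetime of the marker.

There is reason to suspect that here. In fox tonsils, GFP and rabies nucleoprotein (N) mark the same cells on day 1, but from day 2 N builds up and some strongly stained cells show no GFP. The likely reason is that N is held in stable inclusions and GFP isn't. That evidence is qualitative and doesn't establish what happens in jackals, but if they behave similarly, some or all of your drop could be mistaken for clearance.

Compare the two markers at every time point before making the claim. Stain for N with a far-red secondary, locate foci by that stain, and call cells infected when cytoplasmic N exceeds a threshold from unvaccinated jackal tissue and secondary-only controls. Flag debris and signal confined to phagosomes, then score GFP. Plot both densities alongside the fraction of N-positive cells that aren't green. Steady N with falling GFP would point to reporter loss. Claim clearance only to the extent that N-positive cells decline too.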